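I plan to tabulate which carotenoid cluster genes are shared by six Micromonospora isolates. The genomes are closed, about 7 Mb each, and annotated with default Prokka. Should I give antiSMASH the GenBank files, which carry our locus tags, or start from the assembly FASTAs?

Your table will report absences, and those GenBank files hold only what an earlier program agreed to keep. Any fixed admission rule tends to lose real cases that look unusual. Trimming an immunoblot to a protein's expected size does this: claudin-23 can run several times larger, probably as an assembly, and so seem absent.

Here the unusual case is a gene sharing DNA with a predicted RNA. If your clusters contain one, you would record a loss that never happened.

Use the FASTAs. Default Prokka discards coding sequences that overlap predicted RNAs, even a doubtful tRNA on the opposite strand, and antiSMASH inherits the omission. Run all six with `--genefinding-tool prodigal`, attach your locus tags afterwards by coordinates and strand, and check each remaining absence with tblastn.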